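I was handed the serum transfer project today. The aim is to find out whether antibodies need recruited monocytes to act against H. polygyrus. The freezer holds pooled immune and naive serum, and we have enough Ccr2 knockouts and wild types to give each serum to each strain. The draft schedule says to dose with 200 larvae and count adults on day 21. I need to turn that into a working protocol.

Will all these mice reach day 21? Knockouts given naive serum are effectively unvaccinated, so they could die with gut bleeding as larvae emerge on days 7–9. Vaccinated knockouts can come through, but I cannot assume serum will do as much. The evidence is slight anyway, so I will pilot a few knockouts on each serum.

I need humane endpoints agreed first, then close checks of weight, colour, posture and stool on days 6–10, with necropsy of any casualty. If a group proves vulnerable, I will take it and its comparators on day 5 or 6. That gives me establishment and recruitment, though nothing on expulsion.

My main late result should be the burden difference between the two immune-serum groups, with its confidence interval. Wild types on naive serum will show that the larvae were infective. The interaction stays optional, since it needs all four groups.

I will tabulate survival next to burdens, label any lost group unavailable and distrust a mean from two or three survivors.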